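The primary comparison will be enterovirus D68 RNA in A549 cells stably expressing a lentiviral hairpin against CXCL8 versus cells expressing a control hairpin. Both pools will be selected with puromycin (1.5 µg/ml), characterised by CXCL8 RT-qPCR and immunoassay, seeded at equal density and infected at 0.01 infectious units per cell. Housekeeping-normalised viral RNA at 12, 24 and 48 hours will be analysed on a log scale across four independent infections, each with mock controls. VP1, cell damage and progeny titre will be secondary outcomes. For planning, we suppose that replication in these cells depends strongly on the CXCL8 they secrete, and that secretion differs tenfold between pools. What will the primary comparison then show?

At 0.01 infectious units per cell, only about 1% of cells are infected initially, so I expect the later RNA signal to reflect both replication and spread. A disadvantage in each cycle should therefore accumulate. The pools are cultured separately, so control cells cannot supply CXCL8 to the knockdown cells.

I wonder first whether the remaining tenth of the CXCL8 could be enough, especially as infection can induce more. To abolish the difference, that remainder would have to give nearly maximal signalling from early in infection. But CXCL8 must accumulate again after any medium change, few cells are initially infected, and the hairpin keeps acting on new transcripts. With strong dependence and a tenfold secretion gap, I think late narrowing is possible but complete masking is unlikely.

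Could the hairpin instead lower replication by silencing another gene or making the cells unwell? A single hairpin cannot exclude that. However, both pools undergo transduction and puromycin selection, pooling averages out integration effects, and equal seeding and housekeeping normalisation absorb modest growth differences. An unintended effect would have to be large to rival the assumed CXCL8 dependence, and it would have to favour the virus to cancel the predicted difference. Nothing described suggests either. Rescue with recombinant CXCL8 would strengthen the eventual attribution, but the prediction does not depend on it.

I expect clearly lower normalised viral RNA in the CXCL8 knockdown pool than in the control pool. The gap should be modest at 12 hours and larger by 24 hours, and should persist at 48 hours, although it may narrow if control cultures plateau or lose infected cells. It need not be tenfold, because replication need not scale linearly with secretion. VP1, cell damage and progeny titre should also be lower, with mocks at background.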